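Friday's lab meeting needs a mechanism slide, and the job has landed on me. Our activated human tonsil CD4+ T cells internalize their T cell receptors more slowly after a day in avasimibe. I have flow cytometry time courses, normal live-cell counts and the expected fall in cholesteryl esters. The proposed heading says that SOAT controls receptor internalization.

I can't defend that heading yet. Limited evidence says avasimibe also curbs glucosylceramide synthase, which our ester readout would miss. I'll request plasma membrane ceramide and hexosylceramide, looking for less product per substrate than in donor-matched vehicle. The deciding experiment is another time course with pactimibe at equal ester loss and a synthase knockout. If only the knockout mimics avasimibe, I'll lean towards the synthase. If only pactimibe does, leaving sphingolipids alone, SOAT looks right. Borrowing D-PDMP won't settle it, given its side activities. Friday's heading will name only the drug.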